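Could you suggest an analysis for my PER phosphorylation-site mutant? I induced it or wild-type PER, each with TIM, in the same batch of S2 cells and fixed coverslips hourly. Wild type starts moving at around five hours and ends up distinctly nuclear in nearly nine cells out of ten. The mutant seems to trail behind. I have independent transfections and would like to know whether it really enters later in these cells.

Go ahead with the direct comparison. When wild-type entry is both slow and incomplete, a subline may be short of importin α1, and I would test adding it first. Your wild type becomes nuclear in almost every cell, so import is already efficient, and a five-hour lag can occur in such cells. Blind-score at least 100 cells per condition and time point, keeping uniform and nuclear staining separate. Estimate onset and plateau for each transfection, then compare mutant with wild type across replicates. Report any difference as altered entry in this subline.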